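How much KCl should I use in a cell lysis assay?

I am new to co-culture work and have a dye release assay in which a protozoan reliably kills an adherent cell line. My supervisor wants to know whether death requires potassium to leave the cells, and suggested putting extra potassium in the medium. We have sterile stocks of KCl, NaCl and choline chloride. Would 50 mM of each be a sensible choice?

Use a range, because sodium and choline may be protective themselves. At 50 mM, all three could stop most killing, making a selective effect look nonspecific.

Halve each salt repeatedly from 50 to roughly 1.5 mM, and include zero. Correct every dose against matching protozoan-free wells, then fit inhibition curves. Calculate IC50(control)/IC50(KCl), where IC50 is the dose producing half-maximal protection. Ratios with confidence intervals above one favor potassium selectivity. Confirm with potassium sulfate, which should match KCl per potassium ion. Locating the effect in the host requires separate experiments.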